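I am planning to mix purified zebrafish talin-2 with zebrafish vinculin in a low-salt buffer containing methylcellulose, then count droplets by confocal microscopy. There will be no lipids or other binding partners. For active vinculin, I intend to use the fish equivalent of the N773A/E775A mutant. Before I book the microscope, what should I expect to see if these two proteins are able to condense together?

I could see an empty field even if they are able to. Vinculin's head holds its tail through two contacts, and my mutant targets only one. With human talin-2 in crowded, low-salt solution, droplets form when full-length vinculin has both contacts disrupted. They do not form with one disrupted, with wild type or with the D1 fragment. Fish proteins may behave differently, so this is a risk I need to test directly.

I will align the sequences and make a second full-length construct, adding the equivalents of K944Q, R945Q and K1061Q to my two substitutions. Then I can compare the constructs at matched salt and two or three protein concentrations, with the label on talin. Wild type will be one negative control. The other will be the five-site mutant plus the equivalent of A50I, which blocks talin binding in the human protein.

If the controls stay clear and my original mutant makes droplets, one disrupted contact suffices here. If only the five-site mutant makes them, I will use that from then on. I am ordering the extra constructs before booking the microscope.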